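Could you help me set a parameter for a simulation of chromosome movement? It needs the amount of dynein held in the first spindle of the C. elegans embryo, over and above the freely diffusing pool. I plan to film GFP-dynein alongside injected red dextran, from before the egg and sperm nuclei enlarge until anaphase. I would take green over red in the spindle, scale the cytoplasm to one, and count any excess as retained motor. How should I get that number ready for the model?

Change the denominator first. Dextran collects in the spindle region of early C. elegans embryos once the nuclear envelopes break down, so your simulation would get too little dynein.

After background and bleaching corrections, divide spindle GFP by mean embryo GFP from before nuclear growth. Separately, compare dynein's spindle-to-cytoplasm ratio with free GFP's to judge the excess over a passive protein.

Should you need an injected standard, try polyethylene glycol, accepting it only if its ratio settles near one and matches a free fluorescent protein's, which isn't guaranteed. Build the model on the dextran-free values.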